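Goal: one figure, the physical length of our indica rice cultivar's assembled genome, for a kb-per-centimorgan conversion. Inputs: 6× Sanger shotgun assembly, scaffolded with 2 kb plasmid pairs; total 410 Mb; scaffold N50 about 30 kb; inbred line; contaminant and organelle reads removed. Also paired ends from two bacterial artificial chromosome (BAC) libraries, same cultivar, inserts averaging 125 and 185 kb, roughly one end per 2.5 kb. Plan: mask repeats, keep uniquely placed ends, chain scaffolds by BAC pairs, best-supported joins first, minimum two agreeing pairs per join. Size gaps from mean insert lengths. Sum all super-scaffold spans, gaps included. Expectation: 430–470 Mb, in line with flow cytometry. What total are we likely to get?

An inbred line should contribute little duplicated haplotype sequence, and contaminants and organelles are already removed. Repeat masking and two agreeing pairs should also limit false joins. What needs checking is whether correct joins give a correct sum.

Your BAC inserts are four to six times the scaffold N50, so a pair will usually link scaffolds with several others lying between them. A 30 kb scaffold carries about twelve ends before masking, six pointing each way, and their mates land roughly 125 or 185 kb away. Its best-supported partner will therefore seldom be its immediate neighbour.

Joining those partners creates a gap of around 100 kb. That distance may be accurate, but most of the sequence inside it is already in your assembly. As described, the chaining has no step that places those scaffolds in the gap. They remain separate or form other chains interleaved across the same region, so summing spans counts that region repeatedly.

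The effect could be large. Half your assembly, 205 Mb, lies in scaffolds of at least 30 kb, probably several thousand of them. Just 1,000 such joins would add about 100 Mb, and 3,000–6,000 would add 300–600 Mb. By comparison, flow cytometry suggests that only 20–60 Mb is missing. Better insert-length estimates would not remove this double counting.

I would expect a total well above 470 Mb, plausibly 700 Mb to over 1 Gb depending on how many joins pass, and your kb-per-centimorgan figure would be inflated in proportion. Skip the summed spans and use about 450 Mb from flow cytometry for the conversion, carrying 430–470 Mb as its uncertainty.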